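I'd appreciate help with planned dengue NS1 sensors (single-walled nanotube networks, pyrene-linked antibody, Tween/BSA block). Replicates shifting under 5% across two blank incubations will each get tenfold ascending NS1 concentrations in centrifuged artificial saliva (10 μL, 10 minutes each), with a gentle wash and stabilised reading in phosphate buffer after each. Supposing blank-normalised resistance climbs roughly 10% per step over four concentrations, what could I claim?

Nanotube immunosensing works most simply in clean buffer, where ionic conditions stay constant and little besides the target can stick. Let's see how much of that we keep in artificial saliva.

Its salts and pH could shift resistance, but we wash and take every stabilised reading in the same phosphate buffer. Reversible matrix effects should therefore largely disappear, leaving whatever stays on the surface.

That brings us to accumulation. Artificial saliva may contain mucin or a cellulose thickener that centrifugation doesn't remove, and in an ascending series, concentration rises together with the number of incubations and washes. Could fouling or wear produce our staircase? It would need to contribute about 10% per step, whereas our accepted sensors move less than 5% across two blanks. Continued at that pace, drift would give at most roughly 10 to 20% over four steps, against about 40% observed. Fouling of a blocked surface also tends to slow with repeated exposure. Provided the blanks use the same saliva and washes, drift could inflate the slope but is unlikely to create it.

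Finally, NS1 might adsorb without the antibody. Tween and BSA should suppress much of that, making capture the likelier explanation, although a series containing only NS1 can't demonstrate selectivity. Equal increments per decade are reasonable for a heterogeneous surface incubated briefly.

We could claim that sensors passing the stability screen give an approximately log-linear response to NS1 in artificial saliva, about 10% per decade over the tested range, using 10 µL and ten-minute incubations. We should call it a cumulative calibration and report how many sensors failed screening. A parallel blank-only series would refine the slope, while an irrelevant antibody and an unrelated protein would let us add a specificity claim. Performance in patient saliva would need its own test.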